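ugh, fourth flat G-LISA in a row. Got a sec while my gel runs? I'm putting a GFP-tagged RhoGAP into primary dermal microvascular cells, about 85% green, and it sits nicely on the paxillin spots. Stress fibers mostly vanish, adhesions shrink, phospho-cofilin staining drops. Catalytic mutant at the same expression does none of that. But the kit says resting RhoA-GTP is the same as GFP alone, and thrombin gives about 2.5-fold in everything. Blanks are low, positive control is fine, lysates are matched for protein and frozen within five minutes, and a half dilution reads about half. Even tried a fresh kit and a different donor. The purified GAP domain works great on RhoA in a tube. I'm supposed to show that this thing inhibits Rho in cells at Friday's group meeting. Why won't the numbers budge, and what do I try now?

Your GAP is probably inhibiting a small RhoA pool at the basal membrane, which a whole-cell lysate averages away. The mutant and phospho-cofilin results support that, so stop repeating the G-LISA.

- Image dTomato-2xrGBD, which binds endogenous active Rho, by TIRF, since whole-cell FRET probably dilutes the effect too. Record every 10 seconds, 3 minutes before thrombin and 12 after, dividing each footprint's background-subtracted intensity by its baseline. Local inhibition should flatten the GAP trace while GFP and mutant rise. Add far-red paxillin to compare adhesions with neighboring membrane.
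- If all three respond alike, check RhoB and RhoC by pull-down, since your kit misses them, then Cdc42, which also controls phospho-cofilin.

For Friday, quantify fibers, adhesions and phospho-cofilin (phospho-myosin may not fall), and see whether a little RhoA Q63L, which resists GAPs, restores fibers. Rescue fits action at or upstream of Rho, though it isn't proof. Present it as GAP-dependent loss of Rho signaling with bulk RhoA-GTP unchanged.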